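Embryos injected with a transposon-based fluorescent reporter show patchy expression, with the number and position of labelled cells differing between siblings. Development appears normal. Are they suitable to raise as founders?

Yes, raise them. Patchy expression that differs between siblings is normal in injected embryos, because the DNA is distributed unevenly and integrates in different cells at different times. Uniform expression comes in the F1.

Assuming these are zebrafish with Tol2 or something similar, I'd proceed like this:

1. Pick healthy embryos with the most labelled cells in the expected tissue. Broad labelling improves the odds of transmission, although some early signal comes from unintegrated plasmid.
2. Raise about 50 to 100 per construct, which allows for losses and a skewed sex ratio.
3. At around three months, outcross each adult to wild type. A good Tol2 injection often gives transmission from a quarter or more of the fish, with lower rates for large constructs.
4. Screen about 100 embryos per fish before rejecting it. The germline is also mosaic, so only a few percent may be positive. House each parent separately until you've scored its clutch.
5. Keep at least three independent founders and compare their offspring, since the insertion site can change both pattern and brightness.
6. Start each line from a single positive F1, because siblings can carry different insertions. About 50% positive offspring in an outcross indicates one expressing locus, while 75% or more means you should outcross again.

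If most embryos have only a handful of labelled cells, raise the best but inject another batch now. Use about 1 nl containing 25 pg each of plasmid and fresh transposase mRNA, delivered into the cell at the one-cell stage. A control without transposase is useful, as its signal should be noticeably sparser after a few days.

When you screen, remember that transgenic mothers can deposit fluorescent protein in their eggs, so score after that has faded, or use males for the segregation counts.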